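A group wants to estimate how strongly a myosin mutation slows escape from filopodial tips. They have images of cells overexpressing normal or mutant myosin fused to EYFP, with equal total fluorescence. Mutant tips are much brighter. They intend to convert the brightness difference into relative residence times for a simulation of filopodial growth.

At steady state, the amount at a tip is N = Jτ, where J is the arrival rate and τ is the mean residence time. A brightness ratio therefore gives a residence ratio only if arrival rates match.

Even then, τ belongs to the whole fusion. Write it schematically as τ = τ₀ + τₜ(c), where τₜ is any extra residence caused by tags associating at local concentration c. Dividing mutant by wild type does not cancel this term. It could be large for the mutant alone, because equal total fluorescence does not imply equal c. Replicate clones would repeat the error.

To expose that term, vary the tag. Fuse both myosins to an unrelated monomeric protein, with the same promoter, linker and position, and verify wild-type function. At comparable expression, measure (tip − background)/(shaft − background) for all four constructs.

Estimate residence times only if the mutant's excess exceeds clone variation with both tags. Otherwise, withhold it from the simulation and stain untagged myosin to learn which fusion is faithful. Tag association is only a proposed mechanism, but this check does not depend on it.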